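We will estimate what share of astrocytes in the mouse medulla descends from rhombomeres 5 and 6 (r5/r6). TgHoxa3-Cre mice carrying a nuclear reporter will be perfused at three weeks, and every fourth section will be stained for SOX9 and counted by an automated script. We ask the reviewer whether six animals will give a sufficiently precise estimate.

Observer bias would be the usual objection, but a script does the counting. My concern is that one label is trusted to stand for an entire territory. Members that a tool never reaches get credited to some other source, and replication only makes the underestimate more precise. A similar overconfidence arises when cells receive several plasmids: one visible marker is taken to vouch for all, although, for unknown reasons, many cells express only some.

Here, astrocytes from any unrecombined part of r5/r6 would be scored as outsiders in all six animals. The gap is established for neurons, and I suspect that it affects glia from the same progenitor zone.

TgHoxa3-Cre covers r5 and rostral r6 but misses caudal r6, whereas MafB-Cre covers all of r6. Before fixing numbers, cross both lines and Egr2-Cre, which marks r3 and r5, separately to your reporter. At embryonic day 11.5, measure how far each extends behind the r5 stripe. Then compare labelled astrocyte fractions, excluding microglia and checking for late Cre expression. An excess with MafB-Cre would suggest a caudal r6 contribution. Calculate your sample size from the variation in that cross.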